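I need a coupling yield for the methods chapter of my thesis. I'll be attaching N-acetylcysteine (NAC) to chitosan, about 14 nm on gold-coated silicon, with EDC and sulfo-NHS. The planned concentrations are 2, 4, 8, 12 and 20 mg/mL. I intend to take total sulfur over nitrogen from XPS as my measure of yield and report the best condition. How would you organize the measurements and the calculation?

Establish which films are intact before calculating anything. At 12–20 mg/mL, expect two to five times the sulfur you get at 4 mg/mL, along with much more gold. Roughly half of that sulfur is attached to the metal, probably because chitosan has been partly removed. Your ratio would score that damage as excellent coupling.

1. Run the series in 0.1 M MES at pH 6.5 with 0.2 M EDC and 0.05 M sulfo-NHS, for 1 h at 37 °C.

2. Add two controls from the same coating batch, one in buffer alone and one with the coupling reagents but no NAC. The reagents contribute about 3 nm, which could disguise some loss.

3. Measure everything by ellipsometry and reject films thinner than the buffer control. Do this even if the spectra look fine, because 8 mg/mL causes thinning with neither a sulfur jump nor gold-bound sulfur.

4. Record the gold region and a high-resolution sulfur spectrum. Reject films with a peak at 162 eV or distinctly more gold than the trace at low NAC.

5. For the survivors, fit the free-thiol component at 164–165 eV. Leave out the signal near 168 eV, which can be leftover MES.

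6. Divide the thiol and nitrogen areas by their sensitivity factors and take the ratio. Call it relative loading, since NAC and reagent residues also contribute nitrogen. Expect a weak signal, with only about 0.4 atomic percent sulfur at 4 mg/mL.

If you need more, it is worth trying 16 mg/mL while measuring the complete mixture's pH and holding it at 6.5 all hour. Acidification is only one possible cause of thinning, so repeat steps 3 and 4. A pass justifies redoing the series under pH control, and a failure means staying near 4 mg/mL.

For the chapter, make 4 mg/mL your standard condition and report its thiol loading alongside its thickness.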